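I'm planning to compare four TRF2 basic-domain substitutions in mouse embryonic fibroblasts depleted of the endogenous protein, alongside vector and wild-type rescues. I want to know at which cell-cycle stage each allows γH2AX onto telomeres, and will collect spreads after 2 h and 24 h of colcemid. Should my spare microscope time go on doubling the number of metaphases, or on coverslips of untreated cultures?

Consider what lets your two harvests stand for two stages. The first is supposed to fall before mitotic damage begins, but that starting time comes from cells with normal TRF2. A cutoff borrowed from an intact system can misfile events once you change the machinery that sets it, and more counting only makes the wrong assignment more precise.

In human fibroblasts, mitotic deprotection ordinarily needs about four hours of arrest, yet changing Ser62 alone seems to bring it inside two. Any of your alleles that did likewise would look too defective in interphase and too healthy in mitosis. For mouse cells this is a suspicion, since allele effects don't always carry between species.

Spend the time on the coverslips. For every line, count telomeric foci in about 45 interphase nuclei in each of three replicates, making sure that depletion raises the count and wild type brings it down. Compare each mutant with wild type within each assay, and never subtract nuclei from spreads, which resolve foci differently. An allele that is high at 2 h but normal in interphase is probably losing protection early in mitosis.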